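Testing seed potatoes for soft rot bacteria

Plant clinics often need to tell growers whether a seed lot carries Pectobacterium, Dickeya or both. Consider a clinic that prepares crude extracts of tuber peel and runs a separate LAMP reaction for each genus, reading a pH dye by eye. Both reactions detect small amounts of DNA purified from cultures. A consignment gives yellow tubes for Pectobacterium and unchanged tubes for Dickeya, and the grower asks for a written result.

An unchanged tube shows only that the pH stayed above the indicator's transition. Modest amplification can leave it there. Because sample extracts may weaken one primer set more than another, success with Pectobacterium, or with pure Dickeya DNA, does not establish that Dickeya would be visible in peel. The clinic should test this extract by qPCR or buffered LAMP, or else describe the negative as unconfirmed.

Lasting confidence requires validating each target in the material being tested. Add a tenfold dilution series of each organism to replicate portions of uninfected peel and prepare them exactly like submissions. Record the colour, run the finished reactions on a gel in a separate area, and test the same extracts by the reference assay. Then compare the lowest levels that each readout reliably detects. A ladder of bands from an unchanged tube identifies amplification that the dye missed.

Wherever colour needs more cells than the reference, keep confirming negatives. Where they agree, colour is sufficient. Evidence on the size of such gaps is limited, so measure them for each primer set and material.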